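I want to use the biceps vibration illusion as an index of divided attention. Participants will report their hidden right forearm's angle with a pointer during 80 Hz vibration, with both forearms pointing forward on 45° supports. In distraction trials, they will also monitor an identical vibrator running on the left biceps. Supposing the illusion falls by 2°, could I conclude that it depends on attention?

Your distractor is also an input to the sense being measured, delivered to the matching limb. When two limbs line up, the brain probably estimates each one's position partly from how their signals differ. Making those signals alike would then weaken an illusion without any shift of attention.

In your distraction trials, the left biceps supplies that matching signal. With parallel forearms, vibrating it reduces the right arm's extension illusion by about 2–3°, even when people answer with a pointer and have no monitoring task. Your whole predicted result could thus be wrongly credited to that task.

Rotate the left forearm about 90° outward, keeping its elevation, where the reduction is only around 0.5°. Then run the left vibrator in both conditions, and vary only the instruction to monitor it. Randomise at least three repeats of each, with baselines recovering in between, and base any claim about attention on that comparison.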